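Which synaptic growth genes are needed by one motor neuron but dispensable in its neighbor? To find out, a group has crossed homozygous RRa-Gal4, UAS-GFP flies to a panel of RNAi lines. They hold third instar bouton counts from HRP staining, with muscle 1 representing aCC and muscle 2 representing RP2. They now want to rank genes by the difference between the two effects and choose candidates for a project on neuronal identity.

The ranking depends on how each count arises.

1. Each offspring receives one driver-GFP chromosome from the driver parent and none from the RNAi parent.
2. In late larvae, that dose detectably labels essentially only aCC. A second copy brings in RP2 and its endings on muscles 2, 9 and 10.
3. An RNAi phenotype requires both dependence on the gene and sufficient knockdown.
4. If RP2 is barely targeted, its effect approaches zero, and the aCC effect minus the RP2 effect reduces to the aCC effect.

Thus a gene needed equally by both cells could top the ranking.

Use the existing counts only to nominate genes acting in aCC. Combine each candidate hairpin with the driver, cross to driver homozygotes, and compare two-copy carriers with two-copy controls. Rank after confirming knockdown in each neuron and counting its own traced boutons.

Step 2 has only qualitative support, and laboratories disagree, so test it by scoring GFP muscle by muscle at each dose. Even an unlabeled RP2 may have experienced weak or early knockdown.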